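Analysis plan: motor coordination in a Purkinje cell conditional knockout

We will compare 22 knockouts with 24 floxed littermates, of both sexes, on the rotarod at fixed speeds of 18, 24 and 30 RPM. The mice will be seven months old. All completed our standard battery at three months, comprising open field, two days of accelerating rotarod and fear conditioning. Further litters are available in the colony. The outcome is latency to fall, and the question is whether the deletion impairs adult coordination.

Reserve littermates that have never been on a rod, and make the fixed-speed test their first motor test, at seven months. They will provide the primary comparison. Latency reflects learned skill as well as coordination, so knockouts from the battery may have learned enough to match controls at every speed. Identical handling does not prevent this, because genotypes can gain unequally from practice. Neither large groups nor latencies below the cutoff exclude it.

The remaining steps are as follows.

1. Tabulate each animal's earlier motor tests, trial counts and ages. The accelerating sessions count as training despite the different protocol and four-month interval.
2. Give the battery mice the planned fixed-speed test, followed by two trials on a rapidly reversing rod, which they have never met. Repeat their accelerating protocol that week, so that decline with age is not mistaken for a deficit exposed by the new task.
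3. Plot latencies by trial and sex before pooling, since averaging can conceal a brief deficit or one limited to one sex.
4. Compare the outcomes. Impairment confined to naive mice or to reversals will be read as suggesting compensation through practice. Normal performance in these tests too will support preserved coordination.
5. If numbers permit, randomise additional littermates within genotype to training or none, and test all at one age. Fit latency ~ genotype + training + genotype:training to each mouse's mean. The interaction estimates how much practice changes the genotype gap.

If these checks cannot be completed, any null will read: "In mice previously tested on the accelerating rotarod, fixed-speed latencies did not differ detectably between genotypes; a deficit compensated by training cannot be excluded."

Evidence for this masking is limited, and its duration is uncertain. Separate cohorts may differ in other ways, and reversals are harder as well as newer, so only step 5 tests it directly.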